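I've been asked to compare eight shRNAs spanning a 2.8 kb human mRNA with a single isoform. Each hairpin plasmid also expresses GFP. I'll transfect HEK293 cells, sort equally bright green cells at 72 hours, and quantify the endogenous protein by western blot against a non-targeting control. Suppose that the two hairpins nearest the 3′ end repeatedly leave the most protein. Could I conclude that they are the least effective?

Uneven delivery is the natural worry, but sorting for equal brightness covers it. I am more struck by performance lining up with position, because a score can pick up an incidental feature and make one group seem inferior. That happens when 1.5–3 kb of target is placed behind GFP: knockdown can be understated, distant sites tend to look worse, and one needs separate reporters of about 400–650 bp.

But that distortion requires an artificial GFP–target transcript standing in for the real one. My GFP carries no target and only marks transfected cells. The blot measures the very protein that we want depleted.

So yes, those two would be the least effective of these eight under these conditions, though that makes no rule about 3′ sites. I'll keep the blots within their linear range, normalise to total protein, rank by what remains, and drop the bottom two.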